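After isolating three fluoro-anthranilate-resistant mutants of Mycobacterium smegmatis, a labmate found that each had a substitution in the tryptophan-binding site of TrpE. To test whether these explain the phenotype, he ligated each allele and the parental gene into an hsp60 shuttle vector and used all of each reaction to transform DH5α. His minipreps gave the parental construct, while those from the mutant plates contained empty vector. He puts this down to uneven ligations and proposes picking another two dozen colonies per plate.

A transformation plate shows only the plasmids that its host can survive carrying. Getting the parental construct while missing three nearly identical ones therefore points toward selection against the mutants. DH5α expresses genes from hsp60, and TrpE freed from feedback is probably toxic to it, even on rich agar without its usual partner subunit. Further picking is unlikely to help.

He should remake the mutant ligations with dephosphorylated vector, desalt them into water, and deliver them directly to electrocompetent M. smegmatis (0.2 cm gap, 2.5 kV, 25 µF, 1,000 Ω). The full outgrowth should be plated on 25 µg/mL kanamycin and incubated for three to five days.

Verification should also bypass E. coli. Junction PCR will identify correctly oriented inserts, and amplicons can be digested and sequenced through the promoter and gene. On tryptophan-free medium, feedback-resistant alleles should improve fluoro-anthranilate tolerance, while the parental construct should match empty vector.

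Toxicity remains an inference from few alleles. Fully sequencing any mutant clone that does appear in DH5α may help, since an inactivating change would support it.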